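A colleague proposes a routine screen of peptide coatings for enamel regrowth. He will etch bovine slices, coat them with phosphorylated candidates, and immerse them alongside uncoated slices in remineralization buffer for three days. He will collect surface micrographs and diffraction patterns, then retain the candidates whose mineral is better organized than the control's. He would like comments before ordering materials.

A short soak in supersaturated buffer is the conventional screen, but it can make a working coating look useless. Two related peptides give disordered deposits on bovine enamel after three days in such a buffer, whereas in artificial saliva they direct ordered repair. The reason remains unresolved, as does how many other coatings are affected. His uncoated control will not expose the problem, because both surfaces would look disordered. Nor will hydroxyapatite peaks, which disordered mineral also produces.

I recommend six days in commercial artificial saliva at 37 °C, replaced every day. He should add an unmodified-peptide control, etched-only and sound references, and ideally a coating known to work. Repair should be judged from cross-sectional electron micrographs together with nanoindentation hardness.

If he is attached to the buffer, he can run both media for six days and retain it for any coating that forms an ordered, hard layer there while bare slices do not. He should reject a candidate, for these conditions, only when it fails in saliva and another succeeds in the same run.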